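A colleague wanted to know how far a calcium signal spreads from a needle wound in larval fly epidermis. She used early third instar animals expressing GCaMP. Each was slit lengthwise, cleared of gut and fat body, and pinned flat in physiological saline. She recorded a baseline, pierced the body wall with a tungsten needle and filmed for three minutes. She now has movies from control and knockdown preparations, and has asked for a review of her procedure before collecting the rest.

The bathing medium deserves a thought whenever larvae of this age meet a needle. An intact larva is a pressurized tube, and piercing it in aqueous solution regularly forces gut and fat body through the hole. When animals must recover whole for sampling hours later, that is a reason to wound them under mineral oil.

Her preparations were already open and emptied when the needle touched them. They had no enclosed pressure and no gut or fat body to expel. Saline is the right medium, because the exposed cells need its ions and osmotic support. She should continue as follows.

1. Stage both genotypes alike and alternate them during each session.
2. Dissect in one batch of saline, keeping its calcium concentration and temperature constant.
3. Pin each body wall with similar tension, without touching the region to be imaged.
4. Allow the same settling period each time, since dissection can itself raise calcium. Reject preparations that are torn in the field or remain persistently bright, using criteria set beforehand.
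5. Record the baseline with fixed illumination and detector settings that leave room for the signal to rise.
6. Pierce the same segment in each preparation, well away from pins and cut edges, and film for three minutes. Note the wound diameter.
7. Film some unpierced preparations for the same duration to reveal bleaching and spontaneous activity.
8. Correct for movement, subtract background and calculate (F − F0)/F0, where F is the fluorescence in each frame and F0 is the baseline mean. Apply one threshold to all movies and measure the farthest distance the response travels from the wound edge.
9. Compare genotypes with each larva counted as one replicate, preferably using coded files.

Her existing movies can stay in the analysis if they pass the same quality checks. The wounding procedure needs no change.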